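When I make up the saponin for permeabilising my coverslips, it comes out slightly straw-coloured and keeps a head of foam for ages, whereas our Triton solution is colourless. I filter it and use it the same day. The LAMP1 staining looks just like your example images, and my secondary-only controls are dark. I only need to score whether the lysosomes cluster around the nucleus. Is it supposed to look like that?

Yes, that is normal. Saponin is a plant extract, usually from soapbark, and carries a little pigment, whereas Triton is synthetic. The shade varies between lots, and long-lasting foam is characteristic of saponins.

With the expected LAMP1 pattern and dark secondary-only controls, you can go ahead and score the clustering. Keep making it as you do, and if the foam makes pipetting awkward, dissolve it by gentle swirling and draw from below the surface.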